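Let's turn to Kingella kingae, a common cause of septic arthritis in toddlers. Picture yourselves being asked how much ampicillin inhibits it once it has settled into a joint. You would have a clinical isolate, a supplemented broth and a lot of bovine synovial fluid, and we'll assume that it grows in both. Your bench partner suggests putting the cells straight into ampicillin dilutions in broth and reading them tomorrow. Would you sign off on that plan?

I would first look at how it grows in the fluid, and my reason comes from another organism. Staphylococcus aureus in shaken bovine synovial fluid makes microscopic aggregates that become visible clumps within hours. Inhibiting it can take some 4–30 times more drug than in broth, and typically severalfold more again if you dose six hours late. Should Kingella do likewise, your partner's number would be too low.

But you cannot borrow that answer. Staphylococcus lugdunensis can make smaller aggregates more slowly, Prevotella bivia can show neither aggregation nor any extra drug requirement, and laboratories get different results even with S. aureus.

So shake your isolate in your fluid, starting from the staphylococcal conditions: 50 µl per well, about 10^5 colony-forming units/ml, 37°C and 200 rpm. Look hourly. At 2, 6 and 9 hours, and next morning, stain with SYTO 9 and measure aggregates under the confocal microscope. If you find none, simply compare ampicillin in fluid and broth.

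If aggregates grow, pick one dosing time when they measure 5–30 µm and another when you can see clumps. At each time, count parallel wells. The first dispersal treatment to try is the one used for S. aureus: 5 minutes of sonication at 45 kHz, then 100 µg/ml proteinase K for 30 minutes at 37°C. Make sure Kingella survives it, and confirm separation by Gram stain, because a whole clump yields only one colony.

Now give the intact cultures 50 µl of double-strength ampicillin in the same fluid. Include broth and fluid controls dosed at inoculation, and match bacterial loads throughout. After 24 hours, spin the plates and read the lowest inhibitory concentration. Then disperse and plate to find what kills 99.9% of the load you dosed.

If the sizes agree on both measures, continue with one. If they disagree, put both in your report.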